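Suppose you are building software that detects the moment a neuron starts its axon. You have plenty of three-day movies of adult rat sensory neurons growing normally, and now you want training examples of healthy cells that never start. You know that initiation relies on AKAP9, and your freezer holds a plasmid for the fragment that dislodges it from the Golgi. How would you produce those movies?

Reach for that plasmid and you may teach your software to recognise death. Neurons tolerate the fragment for measurements at roughly 24 to 36 hours, but too many deteriorate during extended filming. Make your examples by CRISPR knockout. Introduce a BFP-labelled, AKAP9-targeting Cas9 construct with membrane GFP straight after dissociation. Protein falls by 48 hours, and most marked cells remain axonless through hour 64, so end your clips there. Validation is still limited, so confirm depletion by staining, check survival against a non-targeting guide, and label only living cells as non-starters.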